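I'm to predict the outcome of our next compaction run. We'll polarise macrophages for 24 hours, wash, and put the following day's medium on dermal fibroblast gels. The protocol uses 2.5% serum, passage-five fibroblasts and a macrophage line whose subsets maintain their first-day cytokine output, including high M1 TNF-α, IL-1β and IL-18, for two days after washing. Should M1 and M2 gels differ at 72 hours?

We're collecting well after the trigger, which makes me wonder about missing a short-lived response. With THP-1 cells, the 24-hour wash removes the M1 burst, and the subsets can then compact gels alike.

That happens because the distinguishing cytokines aren't replenished. Our line keeps releasing them throughout the collection, so the fresh medium will acquire the same contrast while the wash removes the polarising agents. These are the conditions in which late medium is suitable.

I'll predict a difference, probably less compaction with M1, although that direction rests on limited evidence from other cells. We'll wash and collect in the usual way.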